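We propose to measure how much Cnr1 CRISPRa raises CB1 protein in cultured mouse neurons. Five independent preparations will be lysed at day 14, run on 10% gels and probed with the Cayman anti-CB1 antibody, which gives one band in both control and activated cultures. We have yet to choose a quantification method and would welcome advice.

Reviewer's comment: Reducing a lane to one number made me pause, because a total understates change when it includes a component that doesn't respond. That can happen in this very system with the Immunogenes antibody. Its faint 45 kDa band can climb two- to fivefold while its dominant 33 kDa band stays put, so the strongest band or the sum hides activation, knockout validation notwithstanding. Labs disagree about that pattern, and users of that antibody should check it.

However, this requires bands that can behave differently, and your antibody gives only one. Ordinary densitometry is appropriate. Box the band, subtract local background, and work within the linear range as for any blot. Normalise to loading, divide by the control mean, and report the fold change across your five preparations.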